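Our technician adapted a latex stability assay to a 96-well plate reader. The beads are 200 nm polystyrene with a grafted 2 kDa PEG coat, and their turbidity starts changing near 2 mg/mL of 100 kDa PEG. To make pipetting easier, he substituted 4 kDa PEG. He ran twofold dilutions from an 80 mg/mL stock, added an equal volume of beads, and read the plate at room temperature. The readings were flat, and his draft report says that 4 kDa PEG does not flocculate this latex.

The plate cannot support that conclusion, because its strongest well held only 40 mg/mL. With beads of this kind, PEG of 2–8 kDa is expected to need about 40–50 times the mass concentration of 100 kDa PEG. That puts onset near 80–100 mg/mL, far above what simple depletion scaling suggests. Changing from tubes to wells does not remove that requirement.

He should repeat the plate using a 300 mg/mL stock, with final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. The bead concentration should stay fixed, and the reader should stay near 20 °C.

Short chains tend to cause rapid separation and settling. He should therefore read promptly and inspect the well bottoms, since sediment remains in a vertical light path and can confuse the signal. Diluting a positive well below onset should redisperse it.

Evidence for the multiplier is limited to one bead type. He should add finer steps around the first response, or higher doses if there is none, before rewriting the report.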